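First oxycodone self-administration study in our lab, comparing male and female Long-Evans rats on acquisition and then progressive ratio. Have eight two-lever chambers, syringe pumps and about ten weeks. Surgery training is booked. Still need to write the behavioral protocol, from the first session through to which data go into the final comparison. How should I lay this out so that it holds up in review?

I'd fix the schedule, outcomes and exclusions in advance, and give every rat the same training. Aim for 16 per sex, subject to a power calculation, in four daily runs balanced by sex.

After a week's recovery, run 15 two-hour FR1 sessions at 0.1 mg/kg/infusion, with a cue light, 20-second timeout and inactive lever. Follow with five FR3 sessions and three progressive ratio sessions, ending after an hour without an infusion or at five hours.

Define acquisition as three consecutive days with at least ten infusions and 2:1 lever discrimination. If you can add saline controls for each sex, set the infusion cutoff from those instead. Report acquisition after both FR1 and FR3, since rats with substantial intake may discriminate only once infusions cost more. Exclude only for failed patency, illness or equipment faults, reported by sex, since dropping slow learners could distort your effect.

Compare daily infusions with a mixed model, then progressive ratio infusions in all patent rats, with acquirers alone (early and late) as a secondary analysis.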